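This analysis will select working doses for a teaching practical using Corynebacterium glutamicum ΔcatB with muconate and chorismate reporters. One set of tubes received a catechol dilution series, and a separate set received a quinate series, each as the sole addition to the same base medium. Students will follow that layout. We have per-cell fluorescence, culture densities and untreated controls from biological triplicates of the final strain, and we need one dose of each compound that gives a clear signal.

We will read the doses from the individual titrations. When cells metabolize two feeds together, one can amplify the response to the other without giving any signal itself. Here catechol and quinate never share a tube, either in our data or in class, so mixed-feed controls would not inform the choice.

For each reporter, we will subtract the untreated mean and plot fluorescence against dose, showing the replicate spread. We will then select a concentration that is clearly above background, below saturation and low enough to leave growth unaffected.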